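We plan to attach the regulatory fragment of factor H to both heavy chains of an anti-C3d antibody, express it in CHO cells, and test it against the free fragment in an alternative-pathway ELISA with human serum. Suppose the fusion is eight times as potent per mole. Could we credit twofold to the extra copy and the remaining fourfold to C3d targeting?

Best answer. That division assumes that joining two copies does nothing except double their number. Yet a molecule held by one arm on a densely covered surface has its other arm poised to bind, which can raise potency without any homing device.

Your fragments bind C3b, which is deposited in clusters. I would suspect that pairing supplies some of your fourfold, in which case you would overstate targeting.

The precedent is CR1(1-10). Two units on an antibody give about 6 to 12 times the monomer's alternative-pathway potency, probably through bivalent C3b binding, with no such synergy in the classical pathway. Expectations thus have to be set by pathway, and measured afresh for factor H. Run an untargeted bivalent Fc fusion and a single-fragment antibody fusion on the same plate. If pairing explains the gain, the first should keep most of it and the second should lose it. Measure C3d binding separately before claiming targeting.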